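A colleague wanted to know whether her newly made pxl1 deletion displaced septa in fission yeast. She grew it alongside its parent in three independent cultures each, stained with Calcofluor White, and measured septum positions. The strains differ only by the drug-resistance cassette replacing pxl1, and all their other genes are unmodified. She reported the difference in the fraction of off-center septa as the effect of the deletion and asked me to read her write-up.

Her comparison is sound. The first thing I checked was the genotype, because GFP-Bgs1 partially rescues the sliding rings and septation defects of pxl1Δ. In that background, the mutant moves toward an already centered control, and a modest difference probably understates what Pxl1 does. Her strains make native Bgs1 and carry no fusion proteins. Calcofluor is a stain added for imaging, so there is no tag effect to estimate.

I then went through the usual calculation. For each cell, she should take length L and the distance d from septum to nearest tip, and compute percent offset as 100 × (L/2 − d)/L. The report should show the distribution, the fraction above 10% in each culture, and the mutant-minus-parent difference with a confidence interval across replicates. Cells with several septa belong in a separate count from those with one.

I told her to go ahead with the difference as measured. It describes the effect of deleting pxl1 under her growth conditions, and she needs no additional strains to say so.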